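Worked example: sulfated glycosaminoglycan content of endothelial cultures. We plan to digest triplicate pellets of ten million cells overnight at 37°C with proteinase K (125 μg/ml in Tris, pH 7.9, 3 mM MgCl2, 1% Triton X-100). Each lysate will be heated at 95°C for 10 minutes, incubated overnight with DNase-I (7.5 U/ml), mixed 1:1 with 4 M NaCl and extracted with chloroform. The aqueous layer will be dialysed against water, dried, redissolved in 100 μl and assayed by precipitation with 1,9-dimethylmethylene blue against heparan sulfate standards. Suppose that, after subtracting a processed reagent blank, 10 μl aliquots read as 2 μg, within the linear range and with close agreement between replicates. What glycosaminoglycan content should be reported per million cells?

The arithmetic gives 20 μg per pellet, or 2 μg per million cells, provided that only glycosaminoglycan binds the dye. Dimethylmethylene blue also binds other polyanions, however, and this preparation has no step that removes RNA.

Ten million cells contain roughly 100 to 200 μg of RNA, against perhaps a few micrograms of sulfated glycosaminoglycan. Proteinase K destroys endogenous ribonucleases, and DNase-I spares RNA. Heating with magnesium fragments it, but many fragments will remain large enough to be retained during dialysis. Chloroform extraction leaves them in the salty aqueous layer. Even with partial recovery and a weaker dye response than heparan sulfate, RNA could supply much or most of the reading. Strongly acidic, high-salt dye conditions reduce this interference, but cannot be assumed to suppress such an excess. The reagent blank contains no cellular RNA, and replicates would share the same bias.

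No glycosaminoglycan content should therefore be reported yet. The 2 μg per million cells represents total dye-binding material in heparan sulfate equivalents and is probably a substantial overestimate. The extracts should be treated with RNase, dialysed again and reassayed, with a heparan sulfate spike to check recovery. Loss of the remaining signal after heparinase and chondroitinase digestion would confirm the true value.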